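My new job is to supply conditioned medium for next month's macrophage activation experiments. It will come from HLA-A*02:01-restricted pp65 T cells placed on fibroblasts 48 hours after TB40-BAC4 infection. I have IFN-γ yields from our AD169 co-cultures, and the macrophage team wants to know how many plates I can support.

I can't promise any yet, because this medium may contain only background IFN-γ. AD169's pp65 excess probably hides US11's effect. TB40-BAC4 keeps US11 and can go unrecognized on this schedule despite lacking US2, US3 and US6, even in IFN-γ-pretreated targets.

I'll first assay a small batch undiluted against uninfected, peptide-loaded and AD169 controls. Experience differs among labs, and continuous co-culture with engineered T cells can work, so I'll test timing, dose and effectors separately. The plate count will come from that measured yield.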